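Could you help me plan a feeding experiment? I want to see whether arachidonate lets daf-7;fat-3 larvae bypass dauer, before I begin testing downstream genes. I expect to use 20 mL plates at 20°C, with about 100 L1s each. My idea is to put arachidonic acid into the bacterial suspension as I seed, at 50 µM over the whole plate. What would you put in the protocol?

I would specify methyl arachidonate. It lowers the dauer fraction under those conditions, whereas the acid you propose gives no detectable rescue and could end your project on a false negative. The difference could lie in the worm, with the ester crossing membranes more easily, or on the plate, with the acid being consumed by bacteria, oxidized or drawn into the agar. Both accounts lead to the same purchase.

Each plate needs 1 µmol, so mix 10 µL of a 100 mM ethanol stock (31.9 mg/mL) into its bacteria and seed without delay. Match that ethanol volume in your controls. Use 13 µM cholesterol throughout, since tenfold more partly suppresses arrest, and include plates with 90 nM Δ7-dafachronic acid. Add your L1s and score at 72 hours.

Dafachronic acid confirms only that rescue is possible. An ineffective ester would still call for a titration and lipid measurements on washed animals. Establish the ester rescue first, then use it to test your downstream genes.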